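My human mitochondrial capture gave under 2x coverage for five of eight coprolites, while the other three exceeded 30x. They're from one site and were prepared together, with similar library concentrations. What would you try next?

My best bet is that the five contain much less human DNA. Library concentration mostly reflects microbial DNA, and host content can vary enormously within a site. Before recapturing, compare duplication and on-target rates in the data you have, and check that all eight received similar read numbers.

If the few mitochondrial reads are heavily duplicated, you've exhausted the molecules that went into capture, and more sequencing won't help. Make new libraries from more extract, or extract two or three fresh interior subsamples of 100 to 200 mg using a silica method that retains short fragments. Single-stranded preparation is worthwhile, particularly if inserts are mostly under 50 bases. Check brown extracts for inhibition with a spiked qPCR, and quantify libraries before indexing, since amplification to plateau hides differences in complexity.

If duplication is low, there's more to recover. Sequence deeper when the on-target fraction is reasonable, or do a second round of capture when it's poor, at around 55 to 60 °C if your kit allows. If all eight were captured in one pool, the good three may simply have taken most of the reads, so capture the weak ones individually.

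The other serious possibility is that they aren't human, even if their appearance or lipids suggest they are. Dog coprolites are common around settlements and can carry a little human DNA. Map your reads competitively against human, dog, pig and other plausible mitogenomes, then shotgun sequence the uncaptured libraries to a few million reads each. I'd do this before paying for new extractions. Abundant dog DNA points to a different depositor, a human-like gut community supports another attempt, and mostly soil organisms suggests poor preservation.

If fresh libraries and two capture rounds still leave you near 2x, I'd stop. Check terminal damage and report only the broad haplogroup the reads support, if any. Sterols and bile acids can help narrow down the source, but dog faeces may give a human-like profile, so without support from host DNA, report the producer as unconfirmed.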